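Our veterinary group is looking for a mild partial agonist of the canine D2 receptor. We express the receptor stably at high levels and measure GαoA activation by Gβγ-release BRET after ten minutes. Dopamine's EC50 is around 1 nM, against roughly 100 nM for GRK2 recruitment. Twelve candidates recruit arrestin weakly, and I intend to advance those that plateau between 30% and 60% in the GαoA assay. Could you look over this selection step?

Drop that cutoff, because it could reject all twelve. A hundredfold dopamine shift suggests that surplus receptors will carry even your mildest agonists to 95-100% at GαoA.

First, run aripiprazole against dopamine. Evidence across laboratories is inconsistent, and the canine receptor needs its own check. If their maxima match, select candidates by their Gαi1 or arrestin plateaus, measured at the same time point.

Do not label candidates biased from curve heights. That requires operational-model transduction coefficients, log(τ/KA), which differ significantly between pathways after you subtract dopamine's values.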